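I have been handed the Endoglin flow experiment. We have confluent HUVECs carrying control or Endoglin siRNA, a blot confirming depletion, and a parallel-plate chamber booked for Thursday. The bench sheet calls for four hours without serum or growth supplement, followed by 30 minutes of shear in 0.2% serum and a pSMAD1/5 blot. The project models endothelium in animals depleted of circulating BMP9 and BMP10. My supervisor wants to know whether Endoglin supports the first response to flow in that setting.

Before making up medium, I should check that it matches the question. Starvation misleads when the result is meant to describe a normally supplied vessel. Removing serum removes BMP9 and BMP10, so a co-receptor that helps capture them can look essential even though cells with ample ligand respond without it. For that question, I would use unstarved cells in 20% serum and collect at both 30 minutes and 24 hours.

Our project, though, concerns animals depleted of those ligands. Multiplying 0.002 by roughly 0.5–15 ng/mL gives 1–30 pg/mL BMP9, below the approximately 50 pg/mL at which ALK1 responds half-maximally. That shortage is what we intend to model. We are also asking only about flow onset, so the early harvest fits.

I will follow the sheet as written. I will starve both groups, shear them for 30 minutes in 0.2% serum, and keep static slides in matching medium. Then I will compare induction between knockdown and control. If it is weaker after knockdown, I will report that Endoglin supports the acute response when ligand is scarce.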